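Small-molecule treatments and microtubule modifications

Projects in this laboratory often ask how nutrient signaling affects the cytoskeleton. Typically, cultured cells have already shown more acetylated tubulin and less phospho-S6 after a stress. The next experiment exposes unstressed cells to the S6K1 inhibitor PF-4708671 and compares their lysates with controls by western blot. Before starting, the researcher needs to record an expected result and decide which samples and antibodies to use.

1. **Compare four properties of S6K1 across treatments: amount, activity, phosphorylation and location.** Loss of phospho-S6 speaks only to activity. Stresses that suppress mTORC1 reduce Thr389 phosphorylation, but this inhibitor increases it, reportedly favoring the nucleus.

2. **Record a decrease in acetylated tubulin as your expectation.** Our working model assigns the support of acetylation to dephosphorylated, cytoplasmic S6K1, which the drug depletes. Predicting an increase assumes that the drug copies stress. Predicting no change assumes that it spares non-catalytic functions. Both overlook Thr389.

3. **Vary the dose at about three hours, and vary the time at about 10 µM.** Include matched vehicle and a separate stress condition. A graded decline is more convincing than a single weak band.

4. **Detect phospho-Thr389, S6K1, phospho-S6, S6, acetylated tubulin and α-tubulin in each lysate.** Use phospho-S6 to judge inhibition, since the Thr389 band grows even when the compound works.

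5. **Compute (acetylated/total tubulin in treated cells) ÷ (acetylated/total tubulin in controls).** This corrects for tubulin loading and supplies an effect size, for which no general figure exists.

6. **Read the three signals together.** The drug should send Thr389 phosphorylation up and the other two down. Stress should send acetylation up and the other two down. These patterns confirm that you produced two different states.

7. **Include depletion and re-expression of S6K1.** Depletion is the treatment the drug should resemble, although S6K2 can compensate.

8. **Test the mechanism separately.** The drug result has thin support, and lost catalysis or another target could explain it. Useful checks are drug treatment of deficient cells, nuclear and cytoplasmic fractionation, and rescue with kinase-dead, non-phosphorylatable and phosphomimetic variants.

9. **Reassess if you change compounds.** mTORC1 inhibitors lower Thr389 phosphorylation, so this prediction does not cover them. Other S6K1 inhibitors need that site measured first.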